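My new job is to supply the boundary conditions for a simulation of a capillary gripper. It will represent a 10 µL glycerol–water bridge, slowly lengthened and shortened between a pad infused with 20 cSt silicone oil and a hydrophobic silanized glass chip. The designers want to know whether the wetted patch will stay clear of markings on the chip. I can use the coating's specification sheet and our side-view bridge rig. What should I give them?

The clearance depends on the contact radius on the chip, so I need the right rule for when that edge moves. The easy choice is to let it slide at the specification sheet's advancing and receding angles.

But oil from the pad will cross to the chip. The glass then spans more angles than it does without oil and shows neither plateau. Its contact line barely shifts, while the pad end does most of the sliding at a nearly steady angle. Dry limits could make my simulated edge move when the real one stays put. Calling the chip lubricated would misplace the motion too.

I will film the actual pair, oil included, over the gripper's full stroke at its slow working speed. I will tabulate angle and radius against gap for each end, in both directions.

That captures how the ends differ, but I cannot claim proven gains in prediction, since the comparison with dry angles has not been made. I will hand over those tables and judge clearance from the measured position of the edge on the chip.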